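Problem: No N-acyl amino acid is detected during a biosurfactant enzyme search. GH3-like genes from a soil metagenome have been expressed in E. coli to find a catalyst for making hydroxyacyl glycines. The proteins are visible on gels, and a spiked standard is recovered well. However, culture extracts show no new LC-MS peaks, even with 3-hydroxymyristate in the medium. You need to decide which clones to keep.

Action: Retest every clone as crude lysate before discarding any. Living cells can conceal activity, and E. coli diverts fed fatty acids into acyl-CoA. Supply glycine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed fatty acid at pH 8. Give myristate and palmitate their own reactions alongside the hydroxy acid, which may produce only a faint signal. Incubate for an hour at 30°C, then extract for LC-MS. Keep clones giving ATP-dependent products absent from vector controls. These conditions derive from a single ornithine enzyme, so vary chain length when adapting them to glycine.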